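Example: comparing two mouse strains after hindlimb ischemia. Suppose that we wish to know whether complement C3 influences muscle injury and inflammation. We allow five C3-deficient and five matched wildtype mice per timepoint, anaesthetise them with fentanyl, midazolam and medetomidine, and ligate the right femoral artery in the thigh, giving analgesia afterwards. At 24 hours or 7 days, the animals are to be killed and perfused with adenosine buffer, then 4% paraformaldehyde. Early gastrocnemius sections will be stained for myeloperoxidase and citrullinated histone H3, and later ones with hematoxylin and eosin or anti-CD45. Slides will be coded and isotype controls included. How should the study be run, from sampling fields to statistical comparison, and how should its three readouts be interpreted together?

Femoral ligation injures the gastrocnemius unevenly, so the first concern is where to look. A few fields can land in necrotic or spared tissue and produce a difference as large as any genotype effect. Identical ligation sites, sections at fixed muscle levels and systematic sampling remove most of this risk.

A second concern is marker identity. Myeloperoxidase also occurs in monocytes, and citrullinated histone H3 can appear in neutrophils that have not released traps. Neutrophils should dominate the myeloperoxidase-positive infiltrate at 24 hours, so the first ambiguity is small. The second is handled by adding a DNA stain and scoring intact positive cells separately from extracellular strands carrying both markers. Perfusion removes loose intravascular leukocytes in both strains, which suits a measurement of tissue infiltration.

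The study can therefore run as planned, with genotypes interleaved during surgery and the left gastrocnemius serving as an unligated reference. Roughly three levels per muscle should be examined. On day 7 hematoxylin and eosin sections, necrotic and regenerating areas are traced separately as percentages of the whole cross-section. For immunostaining, about five fields per section are chosen systematically from a random start within injured tissue, with fixed imaging settings checked against the isotypes. These yield neutrophils and traps per square millimetre at 24 hours, the fraction of neutrophils forming traps, and CD45-positive cells per square millimetre at day 7. Fields are averaged within each mouse, and genotypes are compared at each timepoint by Welch's test, five against five, with confidence intervals and Holm correction. Only large effects will be reliably detected.

Read together, fewer early neutrophils or traps, less damage and fewer late leukocytes in deficient mice would indicate that C3 promotes inflammation and injury. Altered infiltration with similar damage would suggest an effect mainly on inflammation, while more late leukocytes could reflect repair or delayed clearance. Agreement among the readouts would not prove that traps cause the injury.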